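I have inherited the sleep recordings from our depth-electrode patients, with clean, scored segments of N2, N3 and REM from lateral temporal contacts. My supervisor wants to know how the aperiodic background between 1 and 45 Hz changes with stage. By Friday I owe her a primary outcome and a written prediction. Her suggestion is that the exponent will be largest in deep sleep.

Intracranial spectra usually bend, and a lower bend steepens a fitted line even when the falloff beyond it is unchanged. So I'll fit log10 P(f) = b − log10(k + f^χ) and make knee frequency, k^(1/χ), my primary outcome. My prediction is a much lower knee in N3 than in N2 or REM. I expect χ to be nearly equal across all three, following neither broadband slopes (N3 steepest) nor 30–45 Hz slopes (often REM steepest). The evidence is exploratory, so I'll test that similarity against an equivalence margin chosen beforehand.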